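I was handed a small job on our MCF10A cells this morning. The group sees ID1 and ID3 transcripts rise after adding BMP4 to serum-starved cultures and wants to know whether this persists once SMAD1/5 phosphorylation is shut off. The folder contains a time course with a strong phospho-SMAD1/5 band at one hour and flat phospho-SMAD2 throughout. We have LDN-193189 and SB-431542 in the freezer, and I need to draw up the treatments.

Most people would reach for 1 µM LDN-193189 by itself, so I should ask whether anything here argues against it. It falls short when the stimulus is TGF-β. Some SMAD1/5 phosphorylation then survives, conceivably through TGFBR1 acting on substrate held by inhibited ACVR1, and clearing it takes 0.125–0.25 µM SB-431542 as well.

These cultures are getting BMP4, though. That response does not rely on TGFBR1, and the flat phospho-SMAD2 fits with that receptor being idle. I will use the single drug.

I need four conditions: vehicle, LDN-193189, BMP4 with vehicle, and BMP4 with LDN-193189. I will keep DMSO equal, pretreat for half an hour, and collect protein one hour after stimulation. Parallel wells will supply RNA at the time the group normally sees induction.

For the normalized bands and each transcript, I will divide the rise above baseline with drug by the rise without it. If phosphorylation and ID induction both disappear, I will report that the induction depends on BMP receptor signaling.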